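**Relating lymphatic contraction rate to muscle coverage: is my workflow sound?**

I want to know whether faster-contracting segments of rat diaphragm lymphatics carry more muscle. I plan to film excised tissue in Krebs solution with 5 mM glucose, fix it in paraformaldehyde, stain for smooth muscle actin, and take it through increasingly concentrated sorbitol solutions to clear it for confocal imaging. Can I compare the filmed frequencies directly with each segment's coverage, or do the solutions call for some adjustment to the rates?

**Best answer:** You can use the frequencies as recorded.

Solution composition causes trouble when living, contracting lymphatics are bathed in a solute wrongly assumed to be inert. Sorbitol slows rat diaphragm lymphatics in a dose-dependent way even at constant osmolarity, so a sorbitol series on live tissue confounds dose with osmolarity. High glucose can also depress the baseline, as 23 mM does in mouse popliteal vessels compared with 5 mM.

Your tissue meets sorbitol only after filming and fixation. By then the contractions are already on video, and nothing sorbitol does can alter them. Your live bath contains 5 mM glucose, which is the reference level. The ordinary workflow is right:

1. Pin the tissue in warmed, gassed Krebs solution and let it equilibrate for your normal period.

2. Film each segment for your standard recording time. Note its position relative to branches or other landmarks so that you can find it under the confocal microscope.

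3. Count the contractions and divide by the duration in minutes to obtain each segment's frequency.

4. Fix, wash and stain the tissue, then clear it through the sorbitol series as your protocol directs.

5. Locate the filmed segments and collect image stacks using consistent acquisition settings.

6. Calculate coverage as the actin-positive wall area divided by the total wall area of that segment.

7. Pair each coverage value with its frequency and plot them, keeping track of which animal each segment came from.

Keep your solutions as planned, and regress the unadjusted frequencies on muscle coverage, with animal as a grouping factor.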